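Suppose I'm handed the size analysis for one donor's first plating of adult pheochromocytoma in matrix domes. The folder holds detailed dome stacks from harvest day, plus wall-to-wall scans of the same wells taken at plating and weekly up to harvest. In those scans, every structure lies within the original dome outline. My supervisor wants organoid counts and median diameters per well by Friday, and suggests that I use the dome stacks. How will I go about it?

A dome image counts a culture fully only when the growth is inside the dome. That often fails in first platings of adult pheochromocytoma, where organoids are expected to emerge beyond the matrix and dome-only counts come out low. Here, though, the weekly scans cover these very wells from plating to harvest, and everything stayed within the outline. The dome stacks therefore contain what I need, and I can use them as suggested.

I'll set one minimum size and apply it to every well. I'll work through the full depth of each stack, marking each organoid once so that it isn't counted again in the next plane. Aggregates that were there on plating day get left out, and any dense cluster goes in its own column.

For diameter, I'll measure each organoid in the plane where it is widest, using the image's scale calibration, and take the median for the well. On Friday I'll hand over a table of counts and median diameters from the dome stacks.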